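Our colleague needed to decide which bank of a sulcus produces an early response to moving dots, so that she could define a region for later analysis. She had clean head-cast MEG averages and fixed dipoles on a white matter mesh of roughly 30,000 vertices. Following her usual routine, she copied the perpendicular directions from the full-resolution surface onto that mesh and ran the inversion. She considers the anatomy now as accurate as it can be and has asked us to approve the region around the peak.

Approval should wait. Her refinement turns dipoles about 10°, while MEG distinguishes roughly 15°, so it is unlikely to improve the model. Joining white vertices to their pial partners turns them about 25°, usually fits better, and could move the peak across the sulcus. She should keep identical vertex indices on both surfaces, orient each source along (p − w)/‖p − w‖ for pial position p and white position w, and rebuild the lead fields. Because support is still limited, she should confirm a free energy gain above 3, then reassess the bank.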